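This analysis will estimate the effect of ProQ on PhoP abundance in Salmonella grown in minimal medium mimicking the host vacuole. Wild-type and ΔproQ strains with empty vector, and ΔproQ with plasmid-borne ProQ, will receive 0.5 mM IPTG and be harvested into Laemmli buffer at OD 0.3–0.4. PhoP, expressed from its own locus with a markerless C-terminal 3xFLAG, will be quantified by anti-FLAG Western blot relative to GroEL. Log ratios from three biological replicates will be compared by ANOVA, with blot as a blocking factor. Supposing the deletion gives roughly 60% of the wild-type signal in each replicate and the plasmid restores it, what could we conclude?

I'm looking for anything besides ProQ that could lower this ratio and then restore it. All three strains carry a vector and receive IPTG, so those exposures are matched, and Salmonella doesn't metabolise IPTG. Harvesting at the same density limits growth-phase differences, while lysis in Laemmli buffer leaves little opportunity for selective extraction or degradation. Induction may overshoot native ProQ levels, but that wouldn't explain the drop in the deletion.

The tag deserves more thought. It adjoins PhoP's DNA-binding domain, and its coding sequence lies just upstream of phoQ, so it could alter PhoP activity or PhoQ production. Because the operon is autoregulated, either might change the size of the response. However, every strain has the same allele, with no resistance cassette left behind. To create the whole result, the tag would have to introduce a ProQ dependence that native PhoP lacks. That is possible, but nothing here points to it.

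Then there is the denominator. GroEL would need to rise about 1.7-fold in the deletion, and fall again on complementation, to produce this pattern with PhoP unchanged. That is a large shift for an already abundant chaperone in matched cultures, and it should be visible in unsaturated bands from equal cell loads. I think it unlikely.

I'd conclude that ProQ supports PhoP abundance in this medium, with its loss reducing steady-state tagged PhoP by about 40%, or roughly 0.74 log2 units. The rescue ties the effect to ProQ and argues against polarity or a secondary mutation. The blocked analysis suits the design, and I'd report the deletion and rescue contrasts with confidence intervals. The result doesn't establish whether ProQ acts directly on phoP mRNA, or whether PhoP phosphorylation or behaviour inside host cells changes.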